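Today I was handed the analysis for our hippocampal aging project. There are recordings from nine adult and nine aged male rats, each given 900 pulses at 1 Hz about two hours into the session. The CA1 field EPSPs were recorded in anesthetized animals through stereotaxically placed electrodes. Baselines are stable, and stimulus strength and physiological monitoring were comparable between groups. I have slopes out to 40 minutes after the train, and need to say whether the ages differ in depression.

The two-hour mark makes me pause. In acute slices, 1 Hz LTD needs hours after cutting to develop, especially in old tissue, so I would want trains at 5–7 hours and evidence that both ages had plateaued. But these responses came from intact animals. Nothing was sliced, so there is no post-dissection delay to wait out.

I will do the ordinary analysis. For each rat I will calculate 100 × (1 − slope at 30–40 minutes / baseline slope), then compare the groups and report the difference with its confidence interval.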